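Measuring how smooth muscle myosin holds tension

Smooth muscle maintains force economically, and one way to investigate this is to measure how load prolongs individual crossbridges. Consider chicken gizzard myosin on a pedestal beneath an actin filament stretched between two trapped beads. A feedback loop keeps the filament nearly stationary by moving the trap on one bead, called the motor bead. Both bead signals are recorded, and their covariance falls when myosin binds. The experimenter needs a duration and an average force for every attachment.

Covariance suggests where an attachment ends, but the force record must be consulted before that ending is accepted. In feedback experiments, covariance can rise for a few milliseconds with the crossbridge intact. Demanding full recovery to the unbound level does not screen out these rises, and rejecting brief events leaves the longer fragments in place. The result is approximately

observed rate = true detachment rate + false detachment rate.

A slowly detaching motor is therefore especially vulnerable. If the two rates are equal, its apparent lifetime is halved. Force is underestimated too, since the apparent baseline after an early fragment still carries load.

Begin by computing covariance over the narrowest sliding window that distinguishes the states, commonly 8–15 ms. Describe the values from each roughly 30-second record with two Gaussians. Mark a candidate wherever the trace leaves the unbound mean, reaches the bound mean, and comes back, then refine its limits with the threshold giving the least overlap.

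The decisive step comes next. Establish the resting motor-bead force and its noise from long unbound intervals close by. Erase each gap that is shorter than two windows and in which force does not come back to that resting level. Both criteria are required, since a molecule can truly release and quickly rebind.

Only afterward should events below the two-window dead time be rejected, with the rate fit adjusted for their absence. Average the force over each survivor, excluding its first and last 2 ms, and subtract the baseline following its final release. Waiting 4 ms is reasonable if the instrument has relaxed by then.

This working rule derives from cardiac myosin, and gizzard myosin traces without such interruptions need no merging. Check for sustained load at each join, state the fraction merged, and compare fits using several gap limits and no merging. The force criterion says little near zero load, and a sluggish loop can make two attachments resemble one.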